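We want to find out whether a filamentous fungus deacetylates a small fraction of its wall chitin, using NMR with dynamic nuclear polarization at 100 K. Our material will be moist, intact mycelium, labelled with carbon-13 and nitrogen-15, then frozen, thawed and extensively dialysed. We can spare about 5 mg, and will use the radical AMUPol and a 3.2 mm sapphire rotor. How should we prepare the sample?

Most people would worry about cellular reductants destroying the radical, but your freezing and dialysis should largely remove those. I would think instead about the compact structure that houses your target. Reagents often fail to get inside such structures, and their contents are then underreported. Brief acid extraction of Staphylococcus aureus, for example, identifies far fewer peptides than beating the cells with beads, possibly because the wall is incompletely opened.

Your chitin is embedded in a wall that the radical must approach closely. If it cannot, a minor deacetylated component could stay in the noise, and you would call it absent.

Simply mixing mycelium with radical can leave it unenhanced, whatever the soaking time, probably for this reason. Add 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), and grind thoroughly in that solution for 10–15 minutes. Pack about 3 mg. On the wall peaks at 99–105 ppm, look for roughly 30-fold enhancement and a buildup time of 3–5 seconds, though these benchmarks come from a single species. If the wall responds poorly while the solvent responds well, regrind before searching for your minor component.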